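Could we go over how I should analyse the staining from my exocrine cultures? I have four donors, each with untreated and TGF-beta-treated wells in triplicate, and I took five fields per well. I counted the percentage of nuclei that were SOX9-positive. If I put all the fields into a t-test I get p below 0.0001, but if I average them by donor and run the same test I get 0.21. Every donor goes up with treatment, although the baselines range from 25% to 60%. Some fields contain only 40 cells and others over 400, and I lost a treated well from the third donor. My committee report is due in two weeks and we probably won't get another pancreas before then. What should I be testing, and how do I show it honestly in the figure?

Use a paired t-test on the donor means, with n = 4. Testing fields counts each donor many times over, while your 0.21 probably comes from an unpaired test, in which baseline differences swamp the consistent rise.

1. For each well, divide total SOX9-positive nuclei by total nuclei across the five fields, so sparse fields don't carry undue weight.
2. Average the wells for each donor and condition. Use the two remaining treated wells for donor three.
3. Run a two-tailed paired test and report the mean increase in percentage points, its 95% confidence interval and the exact p value.

A binomial mixed model accounting for donors and wells is an alternative as the series grows, but adds little now. Skip the Wilcoxon test, which cannot give a two-sided p below 0.125 with four pairs.

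Plot each donor's untreated and treated means joined by a line, using one colour per donor, with individual wells as faint points behind. Beside that, show the four differences with their mean and confidence interval. State the test, replication and lost well in the legend.

Four donors is reasonable for a committee report. If p remains above 0.05, keep the analysis and write, "The SOX9-positive fraction rose in all four donors, by a mean of X percentage points (95% CI Y to Z)."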